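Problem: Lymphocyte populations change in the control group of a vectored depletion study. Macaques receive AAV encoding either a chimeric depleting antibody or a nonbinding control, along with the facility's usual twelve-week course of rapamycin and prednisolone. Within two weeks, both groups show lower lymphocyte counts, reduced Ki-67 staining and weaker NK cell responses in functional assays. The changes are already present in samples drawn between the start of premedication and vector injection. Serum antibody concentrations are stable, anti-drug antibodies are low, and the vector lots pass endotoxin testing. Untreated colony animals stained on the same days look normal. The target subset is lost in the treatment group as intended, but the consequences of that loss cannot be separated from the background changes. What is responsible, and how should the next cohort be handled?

The rapamycin and prednisolone are almost certainly responsible. The changes precede vector injection, occur in both groups and are absent from colony animals stained alongside them. Prednisolone lowers circulating lymphocyte counts and dampens NK function, while rapamycin inhibits proliferation, including that of NK cells driven by IL-15. Handling stress may contribute, but is unlikely to explain the whole pattern.

The next cohort should omit routine immunosuppression, with veterinary agreement, because it alters the very biology being measured. The regimen is a facility default, and this construct may not need it. Mouse variable regions on rhesus IgG1 can sustain depletion for months without drugs, and the rapid rejection typical of heavily mutated HIV antibodies is a poor guide to their risk. A sensible design is intramuscular AAV9, with LS substitutions to extend half-life and three miR-142 target sites in the 3′ UTR to limit expression in antigen-presenting cells.

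However, this may not hold for every antibody, and the present low anti-drug titers were obtained under drug cover, so begin with two or three capsid-seronegative animals per construct. Take at least two baselines, then follow antibody levels, anti-drug antibodies, lymphocyte subsets, ALT and CK every one to two weeks for about three months. Keep the nonbinding control and match handling between groups. Agree on rescue criteria beforehand, particularly for liver injury if dosing is systemic.

If expression and depletion hold, run the study without drugs, even if anti-drug titers rise a little near peak expression. If anti-drug antibodies clear the product, use the shortest effective course of rapamycin alone, identically in both arms, and reserve steroids for toxicity. Delay the main readouts until at least four to six weeks after withdrawal and until the controls have returned to baseline. Sustained expression makes that wait affordable. If the vector cannot work without continuing suppression, repeated infusions of the depleting protein are the fallback, although they may support only a shorter study.

The current cohort may still be useful. Finish the course, taper the prednisolone, and keep sampling both groups through washout, watching for late anti-drug antibodies and CMV reactivation. Recovery in the controls would confirm the cause, and if depletion persists in the treated animals, that period provides a much cleaner comparison. Use samples from before premedication as the baseline, and report results from the first twelve weeks as effects of depletion under immunosuppression.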